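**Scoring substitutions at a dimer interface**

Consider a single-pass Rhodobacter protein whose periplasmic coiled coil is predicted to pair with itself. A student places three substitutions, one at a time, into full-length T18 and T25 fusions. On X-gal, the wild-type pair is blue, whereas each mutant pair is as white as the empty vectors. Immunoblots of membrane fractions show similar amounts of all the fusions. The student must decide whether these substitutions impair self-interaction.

Score all three substitutions as impairing self-interaction in this assay, using the full-length results as they stand. The wild-type pair shows that the fusions can report an interaction, the empty vectors define background, and the blots argue against degradation or failure to reach the membrane.

Anchored fusions cause difficulty when mutants remain as blue as wild type. Confinement to the membrane or bridging by other proteins may then be concealing a weakened contact, and the periplasmic domain should be retested in the cytoplasm without its anchor. Here every mutant has already fallen to background. Nothing is sustaining a misleading signal, so truncated constructs are unnecessary.

Complete the work in the usual way. Repeat the spots from independent transformants, with both controls on the same plate, and report the outcome qualitatively. A white spot does not prove that the substituted residue touches the other subunit, because a local change in structure can also disrupt pairing. Determine the effect on the protein's biological activity in a separate experiment.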